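When does a sensible filter become a source of error? Immunologists often count an HIV strain as sensitive to an antibody only if inhibition reaches 50%. Some antibodies act on many strains but plateau below that mark. Their reach is then understated, and researchers may credit other kinds of antibody with the donor's broad response.

Bioinformaticians, wanting a list of gene functions for plants, may delete every term marked non-plant along with its subdivisions. But some broad terms, such as epidermis development, were framed around animals and have subdivisions used for root genes. Valid plant biology is deleted with them.

Each filter demands something that one class of true cases lacks, so its losses are concentrated in that class.

**Worked case**

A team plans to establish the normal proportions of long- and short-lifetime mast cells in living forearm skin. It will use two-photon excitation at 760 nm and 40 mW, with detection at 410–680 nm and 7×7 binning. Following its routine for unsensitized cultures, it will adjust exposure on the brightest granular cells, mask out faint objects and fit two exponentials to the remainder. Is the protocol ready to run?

The mask decides membership before any lifetime is examined, and will skew the proportions if faintness goes with lifetime. It resembles the inhibition cutoff in rejecting weak signals, and the animal-based definitions in having been devised for another setting.

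In these cultures, long-lifetime cells are the brighter group, so the team would expect to retain them. In dermis the order reverses, for reasons still unknown, and short-lifetime cells are about 2.5 to 2.7 times brighter. The proposed normal range would probably understate the long-lifetime share.

The protocol therefore needs a pilot in skin. Measure both groups at matched depths, seeking out faint, round, granular cells in gaps in the collagen image. Set exposure and mask for the long-lifetime group, which should need nearly triple the exposure or binned area. Then rescan several fields for longer with a more permissive mask. If the long-lifetime fraction climbs, cells were still being missed, and the settings need revising before the survey begins.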